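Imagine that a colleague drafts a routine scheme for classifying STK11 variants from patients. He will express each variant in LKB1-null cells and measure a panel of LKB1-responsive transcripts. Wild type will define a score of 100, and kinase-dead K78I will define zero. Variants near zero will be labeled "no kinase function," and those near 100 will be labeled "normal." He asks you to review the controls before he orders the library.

The zero point needs changing. K78I is a partly active enzyme, with a reported activity of about one tenth of wild type, and it shifts transcription toward the wild-type pattern. Anchoring the scale there could squeeze the assay window, push inactive variants below zero, and label weakly active ones as having no kinase function.

Use D194A as the inactive reference, since it leaves transcription closer to that of null cells. Keep empty vector to show complete absence of the protein, and keep K78I as an example of partial activity. Match protein levels, and blot the four controls for LKB1 and phospho-SIK next to wild-type lysate diluted into null lysate. If D194A is poorly expressed or lifts phospho-SIK above empty vector, sort that out before scoring any variants.

Then calculate each score as 100 × (variant − D194A) / (wild type − D194A). A high score means that the variant restores these transcripts, which even a weakened kinase can do. Rename the top class "restores the transcript panel," and order the library with all four controls included.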